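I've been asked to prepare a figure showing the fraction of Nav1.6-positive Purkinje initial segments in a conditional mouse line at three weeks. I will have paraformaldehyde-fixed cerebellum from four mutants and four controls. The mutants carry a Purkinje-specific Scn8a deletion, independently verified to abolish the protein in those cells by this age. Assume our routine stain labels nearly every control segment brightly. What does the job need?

My first thought is whether a low mutant count could mislead me. It can when a mutant still makes Nav1.6, as Scn1b nulls do. There, a deficit after paraformaldehyde can disappear with another fixative and antibody. Perhaps the first stain simply performs badly, or perhaps it overlooks a diminished pool of channel. In that situation I would compare protocols and measure intensity before writing "loss."

But Scn8a encodes Nav1.6 itself, and this deletion is verified to remove the protein from Purkinje cells. A more sensitive stain would have no remaining channel to uncover in them. With bright labeling in nearly all controls, the routine method is adequate, so these are my steps.

1. I'll cryoprotect and freeze all eight cerebella, then cut sagittal sections from matching regions.
2. I'll block and stain both genotypes in one batch for Nav1.6, ankyrin-G and calbindin. Calbindin lets me follow each axon from its Purkinje soma through the other ankyrin-G profiles in the granule layer.
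3. I'll include a section without the Nav1.6 primary to check background and bleed-through.
4. I'll have the slides coded, then collect stacks at identical, unsaturated settings.
5. I'll choose segments from the landmark channels before viewing Nav1.6, so that negative segments have the same chance of being included.
6. I'll apply one positivity rule throughout and divide positive segments by total segments for each mouse.
7. I'll plot the eight values and compare genotypes with the mouse as the unit.

If an occasional mutant segment looks positive, I'll check that it really belongs to a Purkinje cell, since other neurons keep the gene.

There is no reason to spend extra animals on glyoxal or to order another antibody. I'll use the paraformaldehyde tissue and report the negative segments in deleted cells as true loss of Nav1.6.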